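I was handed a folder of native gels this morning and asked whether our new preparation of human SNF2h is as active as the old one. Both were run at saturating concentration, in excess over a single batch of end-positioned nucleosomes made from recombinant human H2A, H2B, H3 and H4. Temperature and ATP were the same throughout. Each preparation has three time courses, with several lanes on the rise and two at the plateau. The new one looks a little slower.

Could the substrate be giving me a distorted view of this enzyme? That is a concern when a remodeler is paired with histones from a distant species. Yeast INO80 on frog nucleosomes slides tens of times too slowly and fails to show a nucleotide-dependent change in shape, although it still senses flank length. With a pairing like that, I would want a matched batch on identical DNA before calling the rate representative.

Here, though, the enzyme is human and so are all four histones. There is no species mismatch, and I have no reason to make new octamers.

I will measure the fraction shifted in each lane and fit every time course to y = p + (y0 − p)exp(−kt), with y0 for the starting fraction, p for the plateau and k for the rate constant. The lanes cover the rise, so k should be well constrained. Then I will compare the preparations against the scatter among replicates. If the gap clearly exceeds that scatter, I will report that the new preparation is slower.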